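An eye researcher would naturally assume that more blinking means greater sensitivity to touch. But soon after tear gland removal, rats can blink less while a filament presses the cornea and more when it lifts. Count everything together, and a weakened pressure response looks like hypersensitivity.

Now take the chinchilla ear. Isolate a patch of hair cells with two tones of similar pitch, and you record very little, because their currents are out of step. In both cases, opposing contributions hide each other in a sum.

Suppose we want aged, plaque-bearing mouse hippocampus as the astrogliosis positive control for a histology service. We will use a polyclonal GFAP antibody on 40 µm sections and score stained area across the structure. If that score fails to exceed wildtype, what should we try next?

Notice that we have another sum. The GFAP gained around plaques is our pressure response, the change we care about. Any GFAP lost elsewhere opposes it, like release blinks or out-of-step currents. Coverage can thus sink below wildtype amid obvious focal astrogliosis, and we might discard good control tissue. Other laboratories often see totals rise, so check whether this applies.

The ear physiologist must change tones, but we can reuse our images. Run Analyze Particles on the same thresholded mask, starting at 1400 µm² and above, without watershed or hole filling. Confirm on overlays that clusters survive, then fix the cutoff. Report clustered beside total coverage for each subregion, allowing that they may point opposite ways.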